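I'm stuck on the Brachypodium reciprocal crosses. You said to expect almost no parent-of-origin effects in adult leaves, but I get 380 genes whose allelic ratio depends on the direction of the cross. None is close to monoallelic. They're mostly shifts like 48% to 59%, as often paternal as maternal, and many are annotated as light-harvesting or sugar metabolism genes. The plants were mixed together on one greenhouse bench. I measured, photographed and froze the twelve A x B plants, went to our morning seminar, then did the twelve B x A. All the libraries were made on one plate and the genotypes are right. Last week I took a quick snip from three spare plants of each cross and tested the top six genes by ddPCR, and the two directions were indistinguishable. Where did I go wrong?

The likeliest slip was harvesting one cross before the seminar and the other after it, which made cross direction inseparable from time of day. Light-harvesting and sugar metabolism genes change quickly through the morning, and if the two alleles respond slightly differently to light or the clock, their ratio moves too. That gives modest shifts that look maternal or paternal about equally often. Your quick snips presumably caught both crosses at the same time, and the difference vanished, so I don't think you have evidence of parent-of-origin effects.

Handling is the other candidate. If the B x A plants waited off the bench or by the camera during the seminar, the change in light could have affected the same genes. Six negative ddPCR assays on three plants per cross can't exclude every small effect, but your strongest hits should have been the easiest to confirm.

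For a free check, recover the harvest order from your photograph timestamps and plot the allelic ratios against time within each cross. Drift in the same direction as the jump across the seminar supports timing, although a short harvest window may show little, so a flat trend doesn't rule it out. Look also at total expression of clock genes such as LHY, GI and the PRRs, which should separate the two batches.

The direct test is to snip both crosses together at each of the two original times and repeat the six ddPCR assays. Use four to six plants per cross per time if you have them, with separate plants for each time to avoid wound responses. If the ratios follow time in both crosses, it's settled. If they don't, repeat with the original measuring and waiting routine.

Your existing libraries remain useful for cis effects that agree across both batches, but no batch correction can separate direction from harvest time. If you need a genome-wide answer on parent of origin, resample in pairs, one plant from each cross in random order, freezing everything at the bench within about 20 minutes. Record the harvest order and include it in the model alongside cross direction to absorb any remaining drift. Measure and photograph afterwards.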